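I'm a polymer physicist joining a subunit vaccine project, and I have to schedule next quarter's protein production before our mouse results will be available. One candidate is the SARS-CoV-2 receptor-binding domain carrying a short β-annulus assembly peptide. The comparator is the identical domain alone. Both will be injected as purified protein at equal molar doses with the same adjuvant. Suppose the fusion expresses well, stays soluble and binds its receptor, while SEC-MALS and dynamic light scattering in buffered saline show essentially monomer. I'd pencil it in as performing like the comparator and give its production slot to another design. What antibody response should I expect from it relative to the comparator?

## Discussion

The peptide is meant to improve antibody responses by displaying several copies of the domain together, which helps cross-link B cell receptors. Good expression, solubility and receptor binding make a misfolded antigen unlikely, so I see little reason to expect it to do worse. Equal molar doses and a shared adjuvant remove the obvious confounders. I also believe your monomer result, since light scattering is very sensitive to large particles.

But predicting equal responses assumes that the state in saline is the state that B cells encounter. The β-annulus sequence comes from a plant virus capsid, where it joins subunits around a threefold axis, and weak association of that kind depends strongly on concentration and surroundings. SEC dilutes the sample, and both measurements omit adjuvant and tissue. After injection, protein can be concentrated on an adjuvant surface or in a depot, crowded by other macromolecules, and retained on cell surfaces in the lymph node. As with a polymer bearing a weak sticker, it could be monomeric in dilute solution and clustered when confined. The comparator would experience the same confinement without the sticker.

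Complete particles needn't form, because even small oligomers can help a domain that is a fairly poor immunogen alone. The foreign peptide might also supply some T cell help without any assembly, although that depends on the mouse strain. Neither route is excluded by your measurements.

I would expect the fusion to give higher binding titers than the comparator, probably with better neutralization too. I hold that as more likely than a tie, though far from certain, and couldn't give you a fold difference. Keep its production slot, with the other design as a fallback, and let the mouse titers decide any reassignment.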